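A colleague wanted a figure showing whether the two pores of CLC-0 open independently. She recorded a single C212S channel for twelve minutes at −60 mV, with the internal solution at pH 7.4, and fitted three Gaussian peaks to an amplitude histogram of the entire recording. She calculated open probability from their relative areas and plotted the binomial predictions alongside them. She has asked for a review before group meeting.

Using the entire recording is appropriate here. The thing to consider with this test is whether the shared slow gate contributes to the zero-current peak. When it does, that peak grows beyond the binomial prediction, and independent fast gates can look coupled. Y512A has this problem even at pH 7.4, and its records need zero-current events longer than about five fast closed-time constants, roughly 50 ms, taken out beforehand.

She used C212S, however, which shows essentially no resolvable inactivation at her pH and holding potential. There is no reason to edit the trace or rebuild the histogram.

Her calculation is the standard one. With the areas normalized to sum to one, Po equals the fully open area plus half the middle area. The predicted fractions for zero, one and two open pores are then (1−Po)², 2Po(1−Po) and Po². Agreement within sampling error is consistent with independent, equivalent pores. She can present the comparison as prepared, with the construct, voltage, pH and filter setting in the legend.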